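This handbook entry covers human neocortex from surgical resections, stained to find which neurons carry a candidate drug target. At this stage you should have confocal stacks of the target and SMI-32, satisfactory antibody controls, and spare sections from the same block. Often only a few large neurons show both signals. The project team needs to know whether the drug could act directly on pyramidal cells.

SMI-32 can label large multipolar neurons that are probably interneurons, and these could make up an entire small double-labeled subset. The evidence is qualitative and from macaques, so check your own tissue.

1. Survey all target-positive cells. Mostly multipolar labeling that spares obvious pyramidal neurons suggests that the exceptions are interneurons too.
2. Trace double-labeled dendrites to their somata, because size is uninformative. Require a pyramidal soma and a dominant dendrite toward the pia. Leave fragments unclassified.
3. Co-stain spare sections for the target and neurogranin, because true pyramidal expression should recur. This step and tracing decide the call.
4. Keep target staining unchanged, or confirm that the large cells remain detectable, since faint staining conceals overlap.
5. Add GAD67 and parvalbumin to test interneuron identity. Absent somatic GAD67 is inconclusive, and "GABAergic" needs direct labeling.
6. Record "pyramidal" if steps 2 and 3 both support it, "multipolar, probably interneurons" if both oppose it, and otherwise "unresolved." Until then, use "undetermined type," because even "putatively pyramidal" overstates the evidence.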